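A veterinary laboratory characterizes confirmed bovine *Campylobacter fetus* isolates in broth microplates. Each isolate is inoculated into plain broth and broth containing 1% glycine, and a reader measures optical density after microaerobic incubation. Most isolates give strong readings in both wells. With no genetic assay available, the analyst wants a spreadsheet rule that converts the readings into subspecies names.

Let T be the highest glycine concentration an isolate tolerates. A well at concentration c turns turbid when c ≤ T, so a positive 1% well establishes only that T ≥ 1.0%.

For subsp. *venerealis*, including biovar intermedius, T can reach 1.1%. Both subspecies can therefore satisfy that inequality, however precise the reader. Growth separates them only when c > 1.1%.

It follows that the wells must bracket this boundary. Use standardized inocula in duplicate at 0, 1.0, 1.1, 1.2, 1.3 and 1.5% (w/v), calculated after adding the inoculum. Let M be the highest concentration with clear growth over the uninoculated blank.

Assign presumptive *fetus* only if M > 1.1% and both H2S and selenite tests are positive. If M ≤ 1.1%, two positives suggest intermedius and two negatives suggest classical *venerealis*. Both need genetic confirmation. Repeat or refer other patterns.

The boundary has limited support and may shift in broth. Verify with genetically typed strains of all three kinds that each grows without glycine and only *fetus* grows above 1.1%.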